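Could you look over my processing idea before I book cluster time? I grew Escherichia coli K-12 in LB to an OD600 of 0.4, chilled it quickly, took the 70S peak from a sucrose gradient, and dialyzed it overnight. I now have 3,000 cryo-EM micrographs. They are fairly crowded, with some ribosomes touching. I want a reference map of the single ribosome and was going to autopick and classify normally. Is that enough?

Yes, the standard workflow suits this sample. A purified 70S fraction needs extra suspicion when the bacterium makes long-form hibernation promoting factor (HPF). That protein is dimeric, and a ribosome carrying it can probably catch a second ribosome after fractionation. Your cells are E. coli, which has short HPF and builds 100S particles through ribosome modulation factor, mainly when growth slows. The spare binding domain of long HPF is absent, so treat your exponential-phase peak as monomers.

1. Correct beam-induced motion, estimate the contrast transfer function, and discard micrographs with poor ice or poor fits.
2. Autopick single ribosomes with a diameter of roughly 250 Å, and inspect a few images for centering.
3. Use 2D classification to remove ice and debris.
4. Build an initial model, then classify in 3D to remove free subunits and separate ribosome states.
5. Refine the class you want, and report resolution from independent half-maps.

Touching particles are expected on a crowded grid. They give you no reason to pick pairs by hand or prepare a mutant control. If overlap hampers alignment, dilute the sample for your next grids.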